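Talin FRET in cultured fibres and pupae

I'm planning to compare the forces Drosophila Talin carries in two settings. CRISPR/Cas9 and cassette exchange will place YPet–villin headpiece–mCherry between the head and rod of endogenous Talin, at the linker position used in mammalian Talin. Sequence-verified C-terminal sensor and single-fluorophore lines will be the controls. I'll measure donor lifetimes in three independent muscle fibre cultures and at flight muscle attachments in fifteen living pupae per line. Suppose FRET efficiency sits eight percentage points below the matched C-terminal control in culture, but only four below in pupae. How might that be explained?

I start with what the sensor can register. Villin headpiece opens at around 6–8 pN and responds little beyond that, so molecules at 10 and 20 pN look much alike. If full opening costs roughly 20–25 points of measured efficiency, an eight-point deficit means about 30–40% of Talin is loaded, and four points means about 15–20%. The peptide refolds far faster than Talin exchanges over seconds to minutes, so this is a snapshot of current loading.

Could the insertion itself distort Talin's behaviour? It adds about 60 kDa to a protein of roughly 300 kDa, but in a flexible linker that tolerates it in mammalian Talin. The same protein is used in both settings, so a defect would have to alter loading twofold in just one. Since Talin is essential for muscle attachment, a serious defect should show up as poor viability or flight in homozygotes. I think this is an unlikely explanation.

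I also wonder about mCherry maturation, which takes on the order of an hour and could leave newly made sensors without an acceptor. To halve the deficit, though, pupae would need about half the working acceptor fraction of cultures. That is unlikely for protein accumulating over many hours, and the C-terminal efficiencies would reveal it.

My reading would be that a smaller fraction of Talin, roughly half as much, is loaded beyond the sensor's threshold in pupae. Cultured fibres pull on a rigid substrate through relatively small adhesions, whereas pupal muscles pull on compliant tendon cells through attachments densely packed with Talin, where much of the pool can be unloaded at any instant. Neither force per engaged molecule nor total force need be lower in pupae: just twice as much Talin would give the same number of loaded molecules. I would compare Talin abundance using the donor-only line to assess that explanation.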